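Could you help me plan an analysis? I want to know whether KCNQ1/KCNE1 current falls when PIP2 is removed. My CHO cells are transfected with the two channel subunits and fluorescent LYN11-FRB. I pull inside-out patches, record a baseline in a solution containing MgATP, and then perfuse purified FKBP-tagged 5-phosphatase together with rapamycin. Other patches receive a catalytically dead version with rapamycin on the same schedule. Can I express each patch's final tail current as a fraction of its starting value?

Yes, that ratio suits your experiment. Starting currents become suspect when cells express a recruitable phosphatase such as Pseudojanin, because the enzyme is active before rapamycin and can suppress a sensitive channel during culture. Your enzyme arrives in the perfusate after the baseline has been recorded, and the anchor has no phosphatase activity. You can go ahead with the usual analysis.

1. Apply the same seal and leak criteria to the active and dead groups, and use the same voltage protocol throughout.
2. Measure leak-corrected peak tail current in every sweep. Average the last few sweeps before the solution change to obtain the starting value.
3. Average the same number of sweeps at a fixed time after the change, long enough for the response to develop.
4. Calculate the remaining fraction for each patch as R = current after / current before. This removes differences in the number of channels captured by each pipette.
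5. Calculate R for the dead-enzyme patches at the same time after excision. This control matters most here, because KCNQ1/KCNE1 often runs down in excised patches. It also accounts for effects of rapamycin and added protein.
6. Compare R between groups, counting each patch once. To express the loss beyond rundown, use 1 − (mean active R / mean dead R), and give a confidence interval.
7. Plot both average time courses and show the individual ratios.

A greater fall with active enzyme supports the conclusion that the current needs PIP2. It does not give a binding affinity, since you have not measured the lipid concentration.

If you later express the phosphatase in the cells, be aware that labs have had mixed results with suppression before recruitment. You would check for it by comparing uninduced current density against cells expressing dead enzyme. Your present recordings need no such extra comparison.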